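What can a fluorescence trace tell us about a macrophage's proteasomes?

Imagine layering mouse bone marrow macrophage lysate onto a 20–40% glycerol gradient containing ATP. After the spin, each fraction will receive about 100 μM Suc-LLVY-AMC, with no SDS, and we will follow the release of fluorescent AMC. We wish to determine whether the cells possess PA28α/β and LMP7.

Each kind of proteasome in a fraction releases the same fluorophore, so after background subtraction:

total rate = sum over particle types of (amount × rate per particle).

Particles differ in their caps and catalytic subunits, leaving one measurement to cover many unknowns. A normal total can confirm a protein only if removing that protein reliably changes the sum.

PA28 fails this requirement here. It greatly raises the rate of purified cores, yet its constitutive knockout leaves the gradient total almost where it was. Removing LMP7 does reduce the total while core amounts stay similar. That direction is not shared by all labs, however, as other preparations yield similar or much larger rates.

The procedure follows from these limits:

1. Since the effect of each loss cannot be assumed, prepare wild-type, PA28α/β-knockout and LMP7-knockout macrophages with the samples.
2. Since fluorescence identifies no subunit, blot them all for PA28 and LMP7. This supplies the essential missing information.
3. Since rates depend on amount and handling, compare the verified controls at equal protein in the intended preparation, and repeat in independent cultures.
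4. Since abundance does not establish docking, begin examining assembly with native gels for α4 (cores), Rpt6 (19S) and PA28β. Require free PA28 to separate from PA28 running with α4, expect 19S-20S-PA28 near 19S-20S, and identify nonspecific bands with the PA28 knockout.

Why does removing PA28 change the sum so little? The cause has not been pinned down. The terms for 19S-capped particles may dominate and remain large without PA28. It is also possible that the long spin and assay dilution have already removed PA28 activation from the wild-type sum.

The decision is the same either way. For each protein, let the blot decide if its knockout overlaps wild type. If the knockout falls reproducibly above or below wild type, screen by rate and confirm by blot.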